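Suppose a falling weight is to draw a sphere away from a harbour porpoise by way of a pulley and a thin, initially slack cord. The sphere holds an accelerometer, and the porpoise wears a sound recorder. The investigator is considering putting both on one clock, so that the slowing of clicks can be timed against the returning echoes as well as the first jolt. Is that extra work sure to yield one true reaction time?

Records like these arise in stages: the cord tightens, the sphere accelerates, and the range starts to grow once the sphere outruns the porpoise. The accelerometer can register motion about 100 ms before that reversal, although evidence for this figure is thin and each rig needs measuring. Using the jolt alone can thus give twice the latency obtained from the reversal.

The answer is nevertheless no. A shared clock reveals the gap without proving what the animal noticed. The early signal may be tightening and rotation that barely affect the echo, or the sphere may already be moving detectably.

Build an echogram from click-aligned audio and compare accelerometer onset, first echo change and reversal over 10–20 drops. If the lead is large, add a few drops that only take up slack. Should these draw more responses than runs without a drop, remove that cue or give a range. If the porpoise ignores them, prefer the reversal when the echo holds its trend until just beforehand, and the first echo change when it departs well before. In every case, report all three latencies.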